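## Broad peaks at a G–G mismatch

In short DNA and RNA duplexes at pH 5.4, a single G–G mismatch with symmetric flanks can give broadened aromatic and NOESY peaks and two upfield imino peaks. The usual reading, that weak NOEs mean anti and visible iminos mean hydrogen bonds, could then give you the wrong pair. When assigning mismatch geometry by NMR, check for line broadening before reading a weak H1′–H8 NOE as anti.

The mismatch is probably a Hoogsteen pair exchanging between syn–anti and anti–syn. In this model, exchange broadens and weakens the syn NOE, and the two iminos belong to a bonded anti guanine and a solvent-exposed syn one.

## Finding and trapping the syn base

Record imino and aromatic spectra of the unmodified duplex at several temperatures well below melting, then a short-mixing NOESY where H8 is sharpest. If broad H8 peaks sharpen or split and reveal an H1′–H8 NOE clearly stronger than those of Watson–Crick guanines, exchange was hiding a syn base. Do not restrain an imino as bonded merely because it is visible.

Persistent broadening is inconclusive. The first thing to try then is replacing one mismatched guanine with N1-methylguanosine to hold one orientation, and looking for the downfield C8 shift of a syn base. Use 15 mM sodium phosphate, 25 mM NaCl and 0.1 mM EDTA at pH 5.4, with imino spectra at 10°C. In both DNA and RNA, the methylated guanine shows a syn C8 shift. Its imino disappears simply because the methyl replaces that proton, and the other iminos barely change.

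The methyl could itself impose syn, so always compare imino spectra with and without it. Nearly unchanged remaining peaks support trapping of an existing state, while widespread changes mean the analogue may not represent your duplex.

## Other sequences and conditions

Hoogsteen G–G pairs also occur in other DNA and RNA sequences, some less prone to broadening. Don't assume that the exchange pattern of one symmetric context carries over to other flanks or to tandem or loop mismatches, and check first at neutral pH or physiological salt and temperature.

## When to trust the H1′–H8 NOE

A strong, resolved NOE at short mixing time still indicates a syn population, and a medium one doesn't exclude it. A weak one still indicates mainly anti when the H8 and H1′ peaks are sharp and at full intensity.

If both guanines have sharp peaks, weak NOEs and anti-range C8 shifts, model anti–anti. If you see broad peaks and two upfield iminos, withhold anti restraints and test an exchanging Hoogsteen pair first.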